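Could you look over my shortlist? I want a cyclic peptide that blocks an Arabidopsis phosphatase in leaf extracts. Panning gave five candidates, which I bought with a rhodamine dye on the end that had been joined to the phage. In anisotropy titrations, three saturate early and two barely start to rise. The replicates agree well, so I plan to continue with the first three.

Keep all five for now. Your curves describe peptides carrying rhodamine, and a dye might obstruct binding or alter the ring's shape even where a phage protein was tolerated. The penalty can reach a hundredfold or more, although the evidence is too thin to say how often.

Order the five without dye and rank them by surface plasmon resonance against your phosphatase. If you also need fluorescent probes, try the opposite terminus and accept conjugates within a few-fold of the unlabelled Kd. Reject the two laggards only if their unlabelled versions bind poorly too.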